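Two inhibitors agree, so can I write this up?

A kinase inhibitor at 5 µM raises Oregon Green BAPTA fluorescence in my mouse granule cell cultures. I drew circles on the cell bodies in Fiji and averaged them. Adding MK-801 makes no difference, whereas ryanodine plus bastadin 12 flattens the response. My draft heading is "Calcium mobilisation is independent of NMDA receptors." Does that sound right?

You have shown only that the somatic rise needs stores. Substantial NMDA receptor entry can occur outside your circles, probably on dendrites, without changing either inhibitor result.

Reanalyse with a neurite mask and another covering all cellular area. Add lower and higher concentrations, because somata may become MK-801-sensitive only with stronger stimulation. Then check the negative directly by measuring ⁴⁵Ca uptake over ten minutes, with and without MK-801, subtracting matched controls that lack your compound. If MK-801 suppresses the evoked uptake, NMDA receptors are involved and your heading must change.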